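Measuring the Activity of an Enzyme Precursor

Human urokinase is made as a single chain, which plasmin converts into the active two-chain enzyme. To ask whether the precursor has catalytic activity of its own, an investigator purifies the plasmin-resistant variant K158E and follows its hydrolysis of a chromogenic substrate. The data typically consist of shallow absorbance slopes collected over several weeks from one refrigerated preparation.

Such slopes can overstate the precursor's activity. Urokinase apparently cleaves even K158E after residue 158, generating enough active enzyme at 4 °C to dominate the signal. The preparation should therefore be held from the outset in phosphate-buffered saline, pH 7.4, with the reversible inhibitor benzamidine at 10 mM. Each session begins with size exclusion of one aliquot into inhibitor-free buffer, followed immediately by the assay. Because support for mutant activation is limited and prolonged protection is unverified, the investigator should confirm that rates stay level as the stock ages.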